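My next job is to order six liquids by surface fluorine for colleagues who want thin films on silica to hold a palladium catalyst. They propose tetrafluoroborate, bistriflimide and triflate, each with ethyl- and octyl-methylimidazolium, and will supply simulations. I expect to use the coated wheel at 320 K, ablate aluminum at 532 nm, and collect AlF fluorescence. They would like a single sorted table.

A table sorted by brightness would make triflate look far too poor in fluorine and tetrafluoroborate too rich. Triflate falls 10–15 times below bistriflimide in signal with much the same simulated exposure. Tetrafluoroborate keeps pace with bistriflimide on only a third to a sixth of its exposure.

So I'll start by switching back and forth between each liquid and its same-cation bistriflimide at my chosen fluence. Where the integrated signal ratio resembles the exposure ratio, I can budget shots from simulation. Elsewhere I'll use the measured ratio. An odd mismatch deserves a purity test, though reordering the ethyl triflate won't brighten it.

I'll run the triflate pairs at 42 J/cm² to get a small but usable signal. Coming up from 11 J/cm² also gains about threefold for the other anions, though I might lose surface sensitivity.

Then I need to look at depth. I'll plot octyl-to-ethyl yields at both fluences against the simulated outer-surface and bulk-density ratios. With bistriflimide and tetrafluoroborate, most of the signal survives the longer chain while most of the exposure disappears, so I expect values generally nearer bulk. Triflate doesn't fall at all and matches neither. Bistriflimide leans toward the surface value at low fluence, unlike tetrafluoroborate. That lean alone could be chance, although ion scattering supports bistriflimide's low-fluence ratio. Any depth claim of mine needs its own confirmation.

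Why should the signal depart so far from exposure? I only see fluorine that becomes AlF and gets out. Most likely triflate draws aluminum into other reactions or destroys AlF before it leaves, but that is unproven. The bulk-like trends may come from aluminum getting beneath the surface. My procedure is the same whichever explanation holds.

I'll do the paired runs first, head the table "relative AlF yield," and withhold the surface ranking until low-energy ion scattering can test it.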